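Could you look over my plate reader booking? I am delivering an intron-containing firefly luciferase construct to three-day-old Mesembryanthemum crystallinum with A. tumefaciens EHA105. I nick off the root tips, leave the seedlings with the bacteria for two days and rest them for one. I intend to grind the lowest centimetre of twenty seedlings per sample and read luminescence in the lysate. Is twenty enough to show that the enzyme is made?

Change the tissue before settling the number, and make your lysates from cotyledons. The lowest centimetre seems sensible because it includes the cut, but the wound does not predict where expression appears. Tip removal makes more seedlings express, yet with EHA105 they do so chiefly in the cotyledons, and roots remain blank in GUS stains. A luminometer depends on the same expressing cells, so a working construct could read near background in your planned samples.

At the end of the rest day, snip off the cotyledons, blot and freeze them. Divide the tissue mass your lysis protocol needs by the weight of a spare pair to get the seedling count. Of twenty seedlings, roughly fifteen should supply expressing cotyledons, though possibly in few cells. Subtract the reading from untransformed cotyledons and normalise to total protein.

The evidence for this distribution is narrow and comes from staining, so luciferase might reveal faint root activity. Treat an extra dish with an intron-GUS construct and stain those seedlings whole. Consult them first if your readings are low.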